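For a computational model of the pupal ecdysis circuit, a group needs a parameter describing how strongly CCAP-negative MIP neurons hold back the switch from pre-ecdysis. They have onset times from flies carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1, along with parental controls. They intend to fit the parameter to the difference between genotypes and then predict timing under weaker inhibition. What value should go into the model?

**Can the existing difference set the parameter?**

It can only do so provisionally. CCAP-Gal80 incompletely represses MIP-Gal4 in the ecdysis-triggering neurons of abdominal neuromeres 1–4. Residual silencing should delay switching and understate the inhibition, although this bias is unmeasured.

**Which animals would give a better estimate?**

Repeat the recordings with Burs-Gal80 or Pburs-Gal80, which exploit co-expressed genes and suppress the driver in those cells.

**What must precede refitting?**

Verify suppression by GFP and peptide staining at pupal ecdysis. Model the bursicon-negative CCAP/MIP cells of neuromeres 8–9 as silenced, since coverage also changes.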